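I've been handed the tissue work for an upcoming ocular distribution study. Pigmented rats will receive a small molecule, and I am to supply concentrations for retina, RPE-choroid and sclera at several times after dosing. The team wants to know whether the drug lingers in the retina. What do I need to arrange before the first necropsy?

These rats have melanin right against the layer I need to measure. If the drug binds it, scraps of RPE-choroid could look like retinal retention. At a hundredfold concentration difference, just one part in a hundred doubles my reading.

I would normally dissect fresh, but handling experience suggests that leaves more pigment. A short fixation gets the retina almost clean, probably by firming and detaching it. So I need 2 mL of 10% neutral buffered formalin per eye and 90 minutes at room temperature. Afterward I'll clear away the front of the eye and the vitreous, ease off the retina, pluck out pigment and throw away the dirtiest pieces. Then I'll peel RPE-choroid off the sclera.

I may pay in lower readings. Posterior dexamethasone and levofloxacin drop by half in fixed albino eyes, though less in pigmented ones, so I need a figure for our own drug and strain.

I'll book three extra dosed rats, fix one eye each and take the other fresh. I'll compare intact posterior segments for weight and drug amount, assay the leftover formalin, and send that bias along with my approximate retinal values.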